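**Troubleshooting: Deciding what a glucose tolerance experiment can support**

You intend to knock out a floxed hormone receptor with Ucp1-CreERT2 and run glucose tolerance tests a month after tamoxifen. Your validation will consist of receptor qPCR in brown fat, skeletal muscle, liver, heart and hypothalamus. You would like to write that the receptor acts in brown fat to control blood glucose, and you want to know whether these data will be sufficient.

**Problem:** The panel skips the choroid plexus, where this driver with Ai9 can show recombination in a small minority of cells. Deletion of your receptor there cannot be assumed or excluded.

**Remedy:** Breed the driver to Ai9 and reproduce your age, housing and dosing, keeping uninduced and Cre-negative controls. Screen organs widely for fluorescence, plexus included, then section and name every extra site.

Next, run genomic PCR for the recombined receptor allele on plexus from several tamoxifen-treated littermates of each Cre genotype. Collect it before brown fat to prevent carryover. Use a dilution series to verify detection below the proportion of red cells.

**Is this sure to work?** No. The survey is a practical way to find candidates, with no demonstrated superiority over qPCR. A negative PCR also leaves open whether the fluorescence is background or Cre activity that spares your allele.

**Action:** Report a negative as no detectable deletion, noting the fluorescence. Report a Cre-dependent product as deletion, and if it could alter glucose handling, confirm the phenotype by local deletion or a second driver.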